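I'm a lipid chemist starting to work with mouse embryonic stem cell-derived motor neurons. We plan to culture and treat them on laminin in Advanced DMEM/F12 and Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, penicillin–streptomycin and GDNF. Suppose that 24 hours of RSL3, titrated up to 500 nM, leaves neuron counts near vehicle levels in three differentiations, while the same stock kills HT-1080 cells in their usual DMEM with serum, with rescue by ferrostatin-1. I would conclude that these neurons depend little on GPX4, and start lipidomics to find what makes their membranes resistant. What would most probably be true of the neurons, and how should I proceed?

The HT-1080 result shows that your stock is active and causes ferroptosis in DMEM with serum. The neurons receive it in a different medium, so I want to know what it meets there. Antioxidant-free B27 removes the obvious problem of vitamin E. Albumin could bind some RSL3, although the serum in your control contains albumin too, making that a weaker explanation by itself.

Mercaptoethanol is more troubling. RSL3 is a chloroacetamide, and this thiol is in at least two hundredfold excess. Some drug could be consumed before entering cells, though that reaction is slow at neutral pH, so I would not assume it disappears. Mercaptoethanol also converts cystine into forms that cells readily import, increasing cysteine and glutathione. That protects best against cystine starvation, but it can also support any uninhibited GPX4 and supply sulfur species that trap radicals. Results differ between labs on whether mercaptoethanol actually blunts RSL3 killing.

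The base medium adds further protection, because Advanced DMEM/F12 contains ascorbate phosphate, glutathione and selenite. Selenium supports GPX4 production and can raise the RSL3 dose needed. Your medium is therefore far from free of antioxidants, and survival at 500 nM need not mean that the neurons have tolerated losing the enzyme. Motor neurons in mice are also strongly dependent on GPX4, which makes intrinsic independence a less likely starting assumption.

I think these neurons most probably do need GPX4, with the culture conditions masking that dependence. I am fairly confident your conclusion is premature, but less sure which ingredient matters most. Postpone the lipidomics and repeat the titration with the treatment period in Neurobasal and ordinary DMEM/F12 without mercaptoethanol, keeping the other supplements and including vehicle and ferrostatin-1 arms. Alongside it, treat HT-1080 cells in both neuronal media. Membrane composition becomes worth pursuing if the neurons still survive in a medium where those cells readily die.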